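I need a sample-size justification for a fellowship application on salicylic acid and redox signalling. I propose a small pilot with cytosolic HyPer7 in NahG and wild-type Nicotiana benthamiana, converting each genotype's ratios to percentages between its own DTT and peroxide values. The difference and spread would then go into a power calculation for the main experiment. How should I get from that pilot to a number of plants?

Your NahG percentages would take their zero from DTT, which raises the cytosolic ratio in that genotype. The inflated zero understates oxidation, so you could end up sizing the experiment around an artificial difference.

In the pilot, compare water and 10 mM DTT at three minutes in both genotypes, expecting only wild type to fall. Express the water-treated F488/F405 values relative to the wild-type water mean. Estimate the between-plant standard deviation on that scale, choose the smallest difference that matters biologically, and calculate plant numbers from those two quantities.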